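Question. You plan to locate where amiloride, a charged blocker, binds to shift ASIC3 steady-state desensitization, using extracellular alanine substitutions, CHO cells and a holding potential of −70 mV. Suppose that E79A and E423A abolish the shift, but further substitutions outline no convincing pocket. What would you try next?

Model answer. The search equates a missing response with loss of the targeted function. Damage often spreads to other functions, exaggerating the target's role. Zymomonas bacteria lacking ATP synthase's catalytic part make no ATP after an acid pulse, but inexplicably make it poorly by other routes too.

Likewise, these two mutants desensitize abnormally without drug, so they may still bind amiloride, and the pocket sought may not explain the shift.

I would return to wild type and measure each effect of 1 mM amiloride separately at −70 and +50 mV, matching calcium and pipette solutions. Slowed desensitization survives positive voltage, whereas block weakens and the steady-state shift almost disappears, suggesting a pore contribution. I would then try the pore mutant G445C, coexpressed with wild type, checking its drug-free gating first.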